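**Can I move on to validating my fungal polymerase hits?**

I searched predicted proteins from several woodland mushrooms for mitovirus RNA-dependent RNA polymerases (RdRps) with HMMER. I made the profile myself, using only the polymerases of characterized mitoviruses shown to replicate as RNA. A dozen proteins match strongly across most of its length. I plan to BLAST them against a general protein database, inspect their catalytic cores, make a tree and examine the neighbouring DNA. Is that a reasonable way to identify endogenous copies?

Yes, go ahead. Strong profile matches become misleading when the training alignment mixes RdRps with reverse transcriptase (RT) relatives, as has happened with Pfam's PF05919 and PF00680. Such a model learns to recognize both families and needs splitting. You trained yours only on established viral polymerases, so it has no RT group to separate, and you can treat your hits as ordinary RdRp candidates.

Your planned checks cover the remaining work. A general database lets BLAST compare each candidate with RTs too, which is still worthwhile because the families are distant homologues. Drop anything with a strong RT match or an RT-like core. A PalmScan RdRp core together with a BLASTP bit score above roughly 50 against a known RdRp is workable support. Put some RTs in the tree so that candidates are free to fall outside the viruses.

Don't discard a protein just because it matches a fungal "hypothetical protein", which could be an unlabelled viral copy. Call it endogenous once you have confirmed that it joins host flanking DNA.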